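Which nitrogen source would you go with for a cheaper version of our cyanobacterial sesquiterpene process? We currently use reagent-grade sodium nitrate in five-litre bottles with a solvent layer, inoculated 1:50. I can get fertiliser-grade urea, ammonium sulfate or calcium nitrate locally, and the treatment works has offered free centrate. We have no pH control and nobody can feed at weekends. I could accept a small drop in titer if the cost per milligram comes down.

I'd go with calcium nitrate if you want the simplest switch, because nitrate can all go in at the start and needs no weekend attention. Try 0.8 g/L, about half the nitrogen in BG-11, and increase it if cultures yellow early. Its drawback is precipitation of phosphate and carbonate, so sterilise it separately, add it cold and omit the calcium chloride. Fertiliser grades also usually contain a little ammonium.

- Urea is usually cheapest per unit of nitrogen and is worth testing if your strain has urease, though titer may drop by more than you can accept. Large doses can kill cultures, so start with 1 to 2 mM, filter sterilised, alongside reduced nitrate.
- Ammonium sulfate suits you poorly, since uptake acidifies the medium and high pH releases ammonia that harms a thin inoculum.
- Centrate has the same ammonia problem, plus contaminants and variable composition.

Compare calcium nitrate, the urea blend and half-strength sodium nitrate with your current recipe in triplicate small bottles, keeping the overlay and 1:50 inoculum. Dodecane that is tolerated on nitrate can inhibit thin cultures on urea alone. That may not hold for your strain, solvent or blend, so also run the blend without overlay to check growth, and with it added at about 72 hours to let the cells establish. Choose on cost per milligram, then confirm at five litres. If precipitation is troublesome, use technical-grade sodium nitrate.

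Do cost a whole bottle first. Standard BG-11 needs only 7.5 g of sodium nitrate per five litres, so solvent probably costs far more, and even a small titer loss could erase the nitrogen saving.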